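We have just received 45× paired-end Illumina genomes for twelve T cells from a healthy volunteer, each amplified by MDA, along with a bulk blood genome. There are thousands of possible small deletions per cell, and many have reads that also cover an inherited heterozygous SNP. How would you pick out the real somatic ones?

Phase each candidate with at least two supporting reads. Accept one reference-looking read on its haplotype, but no deletion reads on the other. Alignment mistakes create such strays, so forbidding them loses about 30% of true events.

After removing germline calls, control chimeras within each T cell. Compute T(c) as candidates with c supporting reads per position with c phaseable reads. Fit T(c) = k1 + E(c), with E(c) = k2·exp(−k3(c−2)) and nonnegative parameters. Use the lowest support cutoff whose upward sums give ΣE/ΣT < 0.1, dropping cells without a decaying fit.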